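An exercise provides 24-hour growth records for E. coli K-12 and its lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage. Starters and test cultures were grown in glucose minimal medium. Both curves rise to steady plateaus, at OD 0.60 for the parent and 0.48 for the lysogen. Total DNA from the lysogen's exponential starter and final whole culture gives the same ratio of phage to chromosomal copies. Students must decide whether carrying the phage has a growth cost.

**1. Divide the lysogen's plateau by the parent's. What is the yield cost?**

The relative yield is 0.48/0.60 = 0.80, so the lysogen yields 20% less on glucose.

**2. When would that calculation mislead, and does it here?**

It misleads when cells grow and then lyse, because final OD then understates how much they grew. In plain LB, K-12 lysogens of this phage group can keep pace with the parent and then fall to roughly 10-30% of its final OD, apparently through spontaneous induction. The signs are a decline from the peak and a large rise in phage copies per chromosome. Here the plateau holds and the copy ratio is unchanged, so the ordinary comparison stands.

**3. What should the report conclude?**

It should state that the lysogen has a modest yield defect in glucose minimal medium, consistent with a metabolic cost of carrying the prophage. It should also give each doubling time, calculated as ln(2) divided by the exponential slope of ln(OD) against time. No allowance for lysis is needed.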